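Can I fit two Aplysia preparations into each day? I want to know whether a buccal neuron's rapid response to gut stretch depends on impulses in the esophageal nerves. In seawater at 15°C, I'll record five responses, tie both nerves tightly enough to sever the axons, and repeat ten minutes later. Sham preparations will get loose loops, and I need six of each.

Best answer: A single test so soon after a treatment is worth questioning, because anything that develops slowly would be scored as no effect. Impatiens buds get mistaken for resistant tissue that way, when given three days with gene-delivering bacteria although they need about six.

For that to happen, there must be a lag between treatment and readout. There is one when this nerve is tied to trace a peptide's source: staining takes three days to fade reliably on the disconnected side, and may never build up on the other.

But you are testing impulse conduction, which stops at the tie as soon as the axons are severed. Nothing has to accumulate or decay first. Keep your ten-minute interval, and run one tied and one sham preparation daily for six days.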